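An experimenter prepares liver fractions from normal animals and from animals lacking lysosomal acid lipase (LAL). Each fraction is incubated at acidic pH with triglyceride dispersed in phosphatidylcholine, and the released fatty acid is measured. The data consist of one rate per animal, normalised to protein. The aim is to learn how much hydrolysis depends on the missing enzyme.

Include negatively charged phospholipid, for example by emulsifying with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). To see why, let L be fully activated LAL activity, f the fraction the emulsion supports, and R the activity of other lipases. Normal liver gives fL + R, while knockout liver gives its own remainder, R′. The gap is therefore fL − (R′ − R). Phosphatidylcholine alone makes f small, so extra background in knockouts can erase the gap. Negative charge raises f and exposes the deficiency. Reserve plain phosphatidylcholine for studying the remainder.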